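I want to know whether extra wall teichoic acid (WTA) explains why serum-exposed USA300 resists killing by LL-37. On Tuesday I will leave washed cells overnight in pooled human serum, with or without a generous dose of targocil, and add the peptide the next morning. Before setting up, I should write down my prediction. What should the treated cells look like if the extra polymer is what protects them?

These survival counts will come from cells that roughly double their WTA over 16 hours in serum without dividing. Even 128 µg/ml targocil leaves D-alanylated WTA above the broth level, for unknown reasons, so they could stay protected even if my hypothesis is right. I'll instead include tarocin A1 at 64 µg/ml throughout, which prevents the rise while leaving the original polymer. I'll measure WTA in equal cell numbers from starting broth, untreated serum and treated serum, and interpret unchanged survival only if the rise is blocked without loss of viability.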